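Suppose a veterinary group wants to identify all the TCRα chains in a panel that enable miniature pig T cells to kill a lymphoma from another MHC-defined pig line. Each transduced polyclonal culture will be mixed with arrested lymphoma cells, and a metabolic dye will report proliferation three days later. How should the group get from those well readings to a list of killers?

The dye reports living cells' metabolism, whereas the goal is target death. Because only responders advance, killers found = total killers × fraction of killers passing. For C57BL/6 mouse cells against P815 in vitro, that fraction is about one half; for pigs it is unmeasured. Confirming positives cannot raise it. A second route to passing can, and the missed mouse chains do respond to splenocytes bearing the tumor's MHC haplotype. So screen against lymphoma and such splenocytes in parallel, advance chains positive with either, and select by specific killing.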